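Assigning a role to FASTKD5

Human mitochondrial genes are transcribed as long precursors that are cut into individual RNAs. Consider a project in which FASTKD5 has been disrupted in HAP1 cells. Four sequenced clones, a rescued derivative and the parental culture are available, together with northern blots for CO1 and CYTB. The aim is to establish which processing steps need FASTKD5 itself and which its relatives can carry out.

The customary analysis credits every rescued defect to the deleted gene and any remaining activity to its relatives, but it assumes that those relatives are present and undisturbed. HAP1 cells can lack FASTKD2 before any editing. Deleting that gene then removes nothing, and deleting FASTKD5 leaves two members absent in every clone. The evidence differs between laboratories, so each stock needs its own test.

Begin with RT-PCR and immunoblots for all six FASTK members in the parent. Use both whole-cell and mitochondrial preparations, a mitochondrial loading control, and a line known to express each protein. For FASTKD2, 143B is suitable.

Where a member is missing, report it and confine claims about compensation to the others. To isolate the loss of FASTKD5, restore the missing member in parent and knockout, or use a line expressing both.

Next, reblot the clones for increases and decreases. FASTKD5 loss can reduce FASTKD3, MRPP1 and ELAC2, so some processing defects may be indirect. Confirm that rescue restores these proteins too. Finally, score precursor and mature forms of each transcript, and measure translation, since even scarce mRNA can sustain normal synthesis.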